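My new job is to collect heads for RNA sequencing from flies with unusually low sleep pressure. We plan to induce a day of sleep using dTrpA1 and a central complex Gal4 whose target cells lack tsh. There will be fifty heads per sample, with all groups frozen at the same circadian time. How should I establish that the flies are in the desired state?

Daily transcript rhythms would be the usual objection, but the matched collection time handles them.

I'm tempted to accept reduced sleep afterwards as proof. That assumes a genetic switch touches only the cells it is known for, whereas such switches often operate in places nobody examined. A mouse line for deleting genes in brown fat also acts in the brain's choroid plexus, unnoticed by bulk tests of likely organs.

My unexamined place is the ventral nerve cord. In at least one driver, it probably causes the decrease that follows brain-induced sleep. I might therefore label an aftereffect of cord stimulation as the transcriptome of low sleep pressure.

Before freezing anything, I'll compare crosses with and without tsh-Gal80, plus their parental controls, through baseline at 22°C, 24 hours at 29°C and a recovery day. GFP should show cord expression gone and target expression retained. I'll test Gal80's effect on each phase separately. If induction is comparable but the decrease goes, I cannot use that decrease as evidence of lowered pressure.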